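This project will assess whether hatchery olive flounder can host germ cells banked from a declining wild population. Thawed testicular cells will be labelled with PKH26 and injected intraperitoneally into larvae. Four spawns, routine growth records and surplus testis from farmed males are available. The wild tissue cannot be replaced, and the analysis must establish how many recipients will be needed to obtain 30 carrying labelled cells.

Incorporation counts reflect both the donor cells and the developmental state of the larva receiving them. In Senegalese sole, larvae entering metamorphosis incorporate cells more than twice as often as younger or older ones, so immature immunity alone is a poor guide. That pattern has limited support and may differ in flounder. We will therefore determine recipient stage first, using farmed tissue.

Each spawn will supply premetamorphic, early metamorphic, late metamorphic and postmetamorphic groups. We will record age, length, temperature and eye position at injection, keep the cell dose constant, and rear replicate batches with uninjected siblings.

The primary outcome will be the proportion of examined larvae with gonadal label at three weeks, judged against control autofluorescence. Stages will be compared within spawns, with survival reported separately. If no stage leads consistently, we will repeat the comparison before using wild cells.

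For the selected stage, the required number will be 30 / (survival × incorporation), plus a safety margin. Labelled cells will not be treated as proof of future donor gametes.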